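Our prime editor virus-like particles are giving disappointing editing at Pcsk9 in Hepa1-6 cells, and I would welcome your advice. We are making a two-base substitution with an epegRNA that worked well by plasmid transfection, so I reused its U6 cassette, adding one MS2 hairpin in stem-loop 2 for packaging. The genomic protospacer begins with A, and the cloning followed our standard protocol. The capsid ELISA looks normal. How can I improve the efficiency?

Most people would first concentrate the particles harder, but that leaves each one as poorly equipped as before. Look at the spacer instead. Standard cloning probably placed a G before your A, giving 21 nucleotides. Continuous plasmid expression often tolerates this. A short-lived particle dose can suffer about a three- to fivefold loss, probably in part through weaker guide loading.

1. Confirm the extra base, then build two 20-nucleotide spacers, one starting with the native A and one with G in its place. Sequence the promoter junctions.
2. Keep your single hairpin, and give all versions the same silent edits to evade mismatch repair, if feasible.
3. Make and concentrate both beside the current construct, then titrate equal particle numbers in replicate.
4. At about 72 hours, score indel-free correct reads over total aligned reads, comparing unsaturated doses.

The gain depends on sequence and is documented at few sites, so either version could win. If neither helps, pretransfect recipients with guide or editor plasmid one day early. Improvement with guide alone points to a guide shortage.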